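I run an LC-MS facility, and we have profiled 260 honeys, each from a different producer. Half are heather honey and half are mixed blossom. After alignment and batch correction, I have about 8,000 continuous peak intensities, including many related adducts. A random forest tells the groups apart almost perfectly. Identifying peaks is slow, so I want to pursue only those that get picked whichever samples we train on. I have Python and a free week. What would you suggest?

Rank your peaks by Gini importance averaged over many forests. Under your rule, a peak that slips below the cutoff once is lost, so the steadiness of the ranking can decide whether you have anything to identify. SHAP may look more principled, but it can leave a much shorter list, or none, while classifying just as well.

1. Divide the honeys into training and test sets ten times.
2. Within each training set, fit 20 forests, giving each its own seed and held-out validation subset.
3. Average their normalized `feature_importances_` vectors. These sum each peak's sample-weighted decreases in the impurity 2p(1−p), where p is the heather fraction at a node.
4. Sort the averages from high to low and join the curve's ends with a line. The point farthest below it is the knee. Keep the peaks ranked above that point, however many there are.
5. Refit on those peaks and repeat for up to five rounds, saving all lists and median AUCs.
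6. For each round, count the peaks chosen in ten splits, in at least eight, and at least once.
7. Start with the round having the best median AUC, and go back if its list is tiny.

That last step deserves particular care with your nearly perfect separation. A handful of peaks can carry the classifier while pruning throws away other informative compounds.

Before ordering standards, make sure the unanimous count levels off as splits accumulate and that test AUC stays near the all-peak model's. Confirm the peaks in independently collected honeys, because selection inflates validation AUC and picking a round by test AUC makes that optimistic too.

Experience with these metrics differs between labs, so run SHAP on the same splits and compare selection frequencies. Gini's repeatability does not prove its markers truer. It also favors variables with many distinct values, so reconsider it if you add categories such as region.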